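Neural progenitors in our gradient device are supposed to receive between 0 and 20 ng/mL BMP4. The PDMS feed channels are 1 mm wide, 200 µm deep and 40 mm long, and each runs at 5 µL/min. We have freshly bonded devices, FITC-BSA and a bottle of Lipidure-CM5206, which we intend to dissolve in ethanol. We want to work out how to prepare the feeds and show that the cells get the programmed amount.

An outlet concentration arises from competition between flow, which supplies protein, and walls, which remove it. Each feed has 2 × (1 + 0.2) × 40 = 96 mm² of wall, or roughly 1 cm². Three hours of flow brings 0.9 mL, carrying just 18 ng at the top dose. Hence the fraction lost is approximately the bound protein in ng/cm² divided by 18. A few nanograms matter.

Next, let a fraction c of the wall retain a protective film. In a simple model, binding scales with 1 − c. What counts is coverage during perfusion, and your intended ethanol solution can leave binding almost unchanged. The probable reason is that unswollen PDMS gives the polymer nothing to hold. Chloroform opens the network so that chains can enter and stay entangled after evaporation.

You should therefore mix absolute ethanol and chloroform at 1:9 by volume in a fume hood. A 0.5 wt% solution needs 5 parts polymer to 995 parts solvent by mass, which means 71 mg per 14.2 g, or per 1 mL plus 9 mL.

Pass it into and out of the bonded feeds through glass and PTFE, sparing the cell attachment area. Establish the timing on an extra device, beginning briefly and inspecting its shape and bond. Remove the toxic solvent until swelling has gone and mass levels off. Overnight airing and then vacuum is an untested starting point. Sterilise, then wash with buffer. Heat sterilisation and ethanol rinses should preserve the blocking.

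Finally, estimate 1 − c. Give untreated, ethanol-only and ethanol/chloroform feeds 0.2 mg/mL FITC-BSA in medium at 5 µL/min for three hours. Rinse with water and image confocally without altering settings. With background B, untreated brightness is U = B + K and coated brightness is F = B + K(1 − c). Eliminating K gives

1 − c = (F − B)/(U − B).

Too little is known to promise a particular ratio, so recheck after cleaning and measure BMP4 recovery directly at your working doses.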